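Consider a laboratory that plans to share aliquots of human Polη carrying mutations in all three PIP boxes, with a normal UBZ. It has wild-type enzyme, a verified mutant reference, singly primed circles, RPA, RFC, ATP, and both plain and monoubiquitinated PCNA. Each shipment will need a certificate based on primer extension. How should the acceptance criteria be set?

A specification for an interaction mutant must allow for whatever the partner still does to the substrate. If the partner restricts access, an enzyme unable to engage it can perform worse than it does alone. In this assay, loaded PCNA probably restricts access to the primer end, so a certificate demanding "no response" or "partial rescue by ubiquitin" would exclude correct material.

Both clamps inhibit the triple mutant, and even an intact UBZ needs a PIP box to produce stimulation. Start with 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM PCNA trimer, in 50 mM NaCl and 10 mM magnesium chloride, for 10 minutes at 30°C. Confirm that wild type is stimulated.

Accept a batch whose no-clamp activity matches the reference and whose extension falls with each clamp. The evidence for this pattern is qualitative, so derive numerical limits from replicates of verified protein. Equal lanes call for a check of loading and saturation, while stimulation suggests a mix-up or a contaminating polymerase.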